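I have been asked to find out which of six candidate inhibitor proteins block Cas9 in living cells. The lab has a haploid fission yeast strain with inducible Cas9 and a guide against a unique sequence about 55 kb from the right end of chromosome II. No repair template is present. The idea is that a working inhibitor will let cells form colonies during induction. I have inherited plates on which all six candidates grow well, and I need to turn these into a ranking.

Before I call growth protection, I need to know that uninhibited Cas9 kills this strain. If everything beyond the target is dispensable, it may not. The tip can be lost, and degradation can travel some 20 kb inward to a repeat that recombines with another chromosome end. Nearly every cell could heal and lose the target, making a useless inhibitor look perfect.

I will check the annotation for essential genes distal to the cut, then scan inward to the first essential gene for repeats shared with other ends. The evidence for this rescue is narrow, so I will also test it directly. With no inhibitor present, I will compare active and dead Cas9 by plating and by qPCR across the target during the first hours, normalized to an uncut locus. Lost target with normal plating disqualifies my inherited plates.

For the ranking, I will retarget to lys1 and confirm killing there. I will divide induced by uninduced colony counts and normalize to a control lacking the target. Only then will higher survival suggest stronger inhibition.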